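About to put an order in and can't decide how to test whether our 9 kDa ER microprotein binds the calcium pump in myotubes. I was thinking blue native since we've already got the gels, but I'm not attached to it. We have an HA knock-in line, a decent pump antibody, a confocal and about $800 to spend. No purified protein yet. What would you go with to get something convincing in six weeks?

I'd go with reciprocal co-immunoprecipitation from the knock-in myotubes. Blue native is a weak first test because adding 9 kDa to a roughly 110 kDa pump, assuming it's SERCA, gives a shift you're unlikely to resolve.

Spend the first two weeks on extraction. Solubilize membranes in 1% digitonin or 0.5% DDM with 150 mM NaCl and protease inhibitors for 30 minutes on ice, then clear them. Incubate 0.5 to 1 mg of protein with about 25 µL of anti-HA magnetic beads for two hours in the cold, and wash in 0.1% of the same detergent. Try both EGTA and added calcium, since binding may depend on pump conformation.

Use the next three weeks for three independent differentiations, pulling down in both directions. Include untagged parental cells, control IgG for the pump pulldown, and a blot for an unrelated ER membrane protein such as calnexin to show you aren't just recovering membrane fragments. Elute at 37°C because boiling aggregates the pump, and use a Tricine gel and 0.2 µm PVDF for the microprotein.

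Allow roughly $500 for beads and detergent, keeping the rest and the final week for follow-up. If nothing comes down, crosslink intact cells with about 1 mM DSP for 30 minutes and quench with Tris before lysis, provided the microprotein has an accessible amine.

Proximity ligation is the better fallback if detergent destroys the interaction, but it would take much of your budget and only shows closeness. Ordinary confocal colocalization adds little because both proteins share the ER. Your native gels could provide cheap support if the pump antibody supershifts the HA signal. Together with the pulldowns, that would make a convincing case for association, while direct binding would need site-specific crosslinking or purified proteins.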